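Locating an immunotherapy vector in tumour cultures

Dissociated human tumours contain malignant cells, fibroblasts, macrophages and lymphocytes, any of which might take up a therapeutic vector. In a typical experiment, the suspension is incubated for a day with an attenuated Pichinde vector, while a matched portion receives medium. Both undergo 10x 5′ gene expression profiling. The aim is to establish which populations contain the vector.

Although arenavirus RNAs lack poly(A) tails, assuming that they require custom primers wastes usable data. The ordinary oligo-dT reaction detects them in approximately one third of cultured blood monocytes a day after exposure. The essential change is computational. Annotate the NP, GP, L, Z and transgene coding sequences as extra genes in the host reference, align both portions, and calculate each population's fraction with any vector gene detected. Check controls and empty droplets for background. Because sensitivity in tumour material is unknown, begin with a pilot checked against an independent measure of infection.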